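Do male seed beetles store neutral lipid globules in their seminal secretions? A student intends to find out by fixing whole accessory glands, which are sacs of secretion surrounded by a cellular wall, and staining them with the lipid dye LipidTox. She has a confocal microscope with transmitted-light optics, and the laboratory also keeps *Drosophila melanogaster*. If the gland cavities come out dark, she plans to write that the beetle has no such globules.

**1. Would dark cavities justify her sentence?**

No. In the fruit fly *Drosophila willistoni*, globules in the accessory gland cavity largely escape detection by LipidTox in intact glands, and they stain when the gland is pierced. Whether beetle glands behave this way is unsettled. If they do, she would be reporting the absence of something that is there, however many whole glands she examined. Her result would stand as unknown until she compared whole and opened glands.

**2. How should she make that comparison?**

She should pierce a few beetle glands, leave a few intact, and prepare glands from mature virgin *D. melanogaster* males in both ways as a known positive. The fly recipe is her starting point: fix for 20 minutes in 4% paraformaldehyde, incubate for an hour in LipidTox diluted 1:50 in phosphate-buffered saline, and take confocal images.

She should then inspect the pierced glands by bright-field and differential interference contrast, since a drained sac says nothing about its former contents. Any spheres seen this way are worth noting, but their appearance does not establish that they are lipid.

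If the retained secretion is dark, she should stain fresh pierced glands, including controls, for an hour with LysoTracker Deep Red at 1:100 in the same buffer. This tests whether the failure belongs to one dye. It cannot identify lipid by itself.

**3. What should she write for each outcome?**

Lost secretion, an unstained control or disagreement between the dyes leaves the answer unknown and calls for a repeat. If exposed secretion stays dark with both dyes while the fly control stains, she should write "no detectable neutral lipid structures". If LipidTox reveals globules only in pierced glands, she should report them as present and open the beetle glands for the rest of the project.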